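About a tenth of a minute separates taxadiene, a drug precursor made in engineered leaves, from a native compound on a gas chromatograph. They share their main ions too. An added enzyme that raises only the native compound can therefore appear to improve the yield.

Similarly, a six-subunit protein can emerge from a size-exclusion column at the volume predicted for four, since shape and dissociation offset its extra mass. A published four-subunit structure then seems confirmed. Neither measurement can tell the anticipated species from another that behaves like it.

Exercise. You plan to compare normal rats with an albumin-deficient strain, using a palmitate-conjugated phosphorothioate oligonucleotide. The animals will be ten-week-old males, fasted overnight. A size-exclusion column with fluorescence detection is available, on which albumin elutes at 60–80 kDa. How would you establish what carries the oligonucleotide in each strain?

Solution. Elution offers one number per complex, and complexes that share it are usually all assigned to the best-known candidate. Albumin corresponds to taxadiene or the tetramer, and other binders of its size to the impostors. Ignoring them inflates albumin's share and makes lipoproteins seem its only possible successors.

In mice lacking albumin, limited evidence shows that the conjugate can stay at 60–80 kDa, plausibly on histidine-rich glycoprotein. For rats this is a suspicion to test, especially as their lipoprotein levels may differ between strains.

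Measure Kd for rat albumin, histidine-rich glycoprotein, transferrin and lipoproteins, with and without the palmitate to reveal backbone binding. Rank them by concentration divided by Kd in each strain, then profile whole plasma. Do not accept an albumin-sized peak as albumin. Deplete each leading candidate selectively and add it back, which should remove and restore its contribution.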